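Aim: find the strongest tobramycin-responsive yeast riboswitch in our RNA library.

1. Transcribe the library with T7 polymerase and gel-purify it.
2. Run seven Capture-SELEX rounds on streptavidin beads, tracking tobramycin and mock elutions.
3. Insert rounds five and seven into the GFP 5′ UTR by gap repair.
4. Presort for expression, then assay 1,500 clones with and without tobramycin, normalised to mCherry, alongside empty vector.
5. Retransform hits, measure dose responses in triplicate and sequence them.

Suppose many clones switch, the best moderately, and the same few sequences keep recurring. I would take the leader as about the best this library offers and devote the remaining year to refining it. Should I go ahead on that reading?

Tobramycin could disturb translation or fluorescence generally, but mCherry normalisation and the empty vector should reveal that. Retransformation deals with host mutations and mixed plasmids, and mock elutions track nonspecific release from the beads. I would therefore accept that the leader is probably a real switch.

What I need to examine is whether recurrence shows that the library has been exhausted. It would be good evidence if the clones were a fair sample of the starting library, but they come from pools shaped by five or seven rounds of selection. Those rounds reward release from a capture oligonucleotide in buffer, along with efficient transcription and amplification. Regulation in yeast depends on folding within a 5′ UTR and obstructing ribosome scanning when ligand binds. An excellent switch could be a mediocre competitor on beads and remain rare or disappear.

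Could a good switch be excluded before it even meets tobramycin? To be released, an RNA must first hybridise to the capture oligonucleotide. One that pairs its docking sequence within its own fold will bind poorly and be washed away. Yeast imposes no such requirement, so that fold could be an excellent regulator. The loss begins in round one and repeats every round, which makes earlier pools or more clones a poor remedy. Recurrence only shows that I have covered the common sequences able to dock.

I would not accept the leader as the ceiling, although a better switch may not exist. I would keep it as a benchmark and separately select the starting library on immobilised tobramycin for about ten rounds, eluting with free ligand. Since this rewards binding rather than switching, I would screen several hundred late-round clones for rare strong outliers, even if most are inactive, before choosing what to refine.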